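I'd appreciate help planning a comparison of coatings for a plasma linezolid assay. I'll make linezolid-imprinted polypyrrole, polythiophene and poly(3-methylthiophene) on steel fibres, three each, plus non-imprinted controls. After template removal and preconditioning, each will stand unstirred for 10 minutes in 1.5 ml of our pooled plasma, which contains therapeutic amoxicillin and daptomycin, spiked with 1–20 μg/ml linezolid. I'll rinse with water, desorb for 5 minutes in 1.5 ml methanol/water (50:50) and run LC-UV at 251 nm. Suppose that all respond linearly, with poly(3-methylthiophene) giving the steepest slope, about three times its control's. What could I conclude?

Fibre extraction was developed for small organics in water, so I first ask whether plasma leaves the drug available and the surface accessible. Linezolid is only about 30% protein bound, so most is free. Proteins may foul the coatings, and ten unstirred minutes probably won't reach equilibrium, but every fibre faces the conditions of the intended assay. That makes the slopes a fair practical comparison, though not a measure of affinity.

Could amoxicillin, daptomycin or leftover template inflate the signal at 251 nm? Their contributions shouldn't rise with the spike, so they would mainly move the intercept. They matter for blanks and quantification limits, but wouldn't triple a slope.

Imprinting of conducting polymers works most readily with anionic templates, which enter the growing film as dopants. Linezolid is essentially neutral and must rely on weaker interactions. Cavities are still possible, but adding template can also change film thickness or porosity. Tripling the accessible area would explain the whole difference, and that is conceivable for these rough films. Linear responses can't separate the two explanations.

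I would conclude that imprinted poly(3-methylthiophene) is the most sensitive coating under these conditions, responds linearly over 1–20 μg/ml with both other antibiotics present, and delivers about three times as much linezolid as its control. I would take it forward to validation. Before also claiming selective recognition, I would measure the other drugs and a similar neutral compound on both fibre types, checking that their imprinted-to-control ratios fall well below linezolid's.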